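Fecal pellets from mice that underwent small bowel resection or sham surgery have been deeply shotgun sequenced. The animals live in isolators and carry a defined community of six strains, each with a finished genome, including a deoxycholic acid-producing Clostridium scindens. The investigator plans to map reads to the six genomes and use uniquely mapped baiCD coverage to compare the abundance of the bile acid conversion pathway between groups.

Start from where the counts originate. Fragments assigned to a gene equal those from true carriers plus those misassigned from similar genes:

Observed count ≈ N × a × L / G + H.

Here N is read pairs, a is the carrier's share of the DNA, L is gene length, G is genome length, and H is the homolog contribution.

In an undefined, disturbed community, a can be zero while H stays large. That is the likely reason baiCD and other widespread bai genes give false positives in short bowel patients, whose calls should rest on baiE with diverse references.

These mice, however, carry six fully sequenced strains. Any homolog's reads map to their own genome, and ambiguous reads are discarded, so H is effectively zero. There is also no unknown producer for the references to miss.

Rearranging gives a ≈ count × G / (N × L), taking L as the uniquely mappable length. The planned baiCD measurement is therefore sound. Calculate it for each mouse and compare the groups as intended.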